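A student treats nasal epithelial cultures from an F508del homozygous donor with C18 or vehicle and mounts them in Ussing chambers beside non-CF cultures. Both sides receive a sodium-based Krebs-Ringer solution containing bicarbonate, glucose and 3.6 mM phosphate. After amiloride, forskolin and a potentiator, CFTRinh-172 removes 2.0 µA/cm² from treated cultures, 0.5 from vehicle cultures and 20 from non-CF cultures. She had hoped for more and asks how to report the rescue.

**1. When can a recording solution make F508del rescue look misleadingly small?**

This happens when the bath has no phosphate, or when the apical side lacks the sodium that phosphate needs to enhance the current. Corrector-rescued current can then be severalfold lower while wild-type current is unaffected, so dividing by the non-CF value leaves the bias in place.

**2. Does that concern apply to these nasal cultures?**

It does not. Her Krebs-Ringer supplies 3.6 mM phosphate together with sodium at both surfaces, and both were present during the recording itself. She has no reason to supplement the bath, repeat the measurements in another buffer or scale the currents upward.

**3. What should she calculate and conclude?**

She should use the ordinary ratio of inhibitor-sensitive currents, 100 × I(treated)/I(non-CF). C18 gives 100 × 2.0/20 = 10% of wild-type, and vehicle gives 100 × 0.5/20 = 2.5%. She should present both with the variation among replicates and the bath recipe, and read the result as modest rescue under those conditions.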